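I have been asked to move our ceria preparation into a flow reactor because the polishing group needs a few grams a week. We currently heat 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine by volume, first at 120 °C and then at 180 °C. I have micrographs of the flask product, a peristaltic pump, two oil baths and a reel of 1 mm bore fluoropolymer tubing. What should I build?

My first thought is to pump the solution straight through, but on its own it will clog the hot tubing. I need to feed water alongside it and let that water boil. The steam appears to push the organic droplets along while they stay liquid and keep reacting. I will therefore fit no back-pressure regulator, since suppressing boiling could remove what keeps the channel clear.

I will join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting. After that come 3 m at 120 °C, 3 m at 180 °C and 3 m for cooling. I will clamp the open outlet in a vented receiver behind the hood shield, then wash the yellow particles from the lower phase with ethanol and cyclohexane.

I can plan on roughly a gram of powder an hour. The polishing group should expect uniform crystals of the familiar shape but about twice the size, which I will check by microscopy. Long-term fouling is untested, so I will also weigh timed fractions to see whether output falls.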